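A yeast biologist would assume that 30°C is a fair temperature for judging mutants. Yet in cells storing fat only as steryl esters, losing the fat-droplet assembly protein seipin looks mild there. At 37°C the defect is plain, probably partly because there is more fat to package.

I also read about Arabidopsis seedlings slightly deficient in the hormone auxin. Their roots seem almost normal on horizontal plates in constant light. Grown vertically, in darkness and then light, they lose direction and their tips degenerate. Nobody knows why, so I take only a pattern from the pair: one convenient condition can conceal what something contributes.

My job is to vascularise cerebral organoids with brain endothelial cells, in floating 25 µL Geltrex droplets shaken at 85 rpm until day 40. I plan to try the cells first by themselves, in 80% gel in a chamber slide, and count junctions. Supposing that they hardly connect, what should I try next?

The slide is my 30°C flask, or my horizontal plate. It gives firm gel no chance to show its worth, so I would write off 80% and dilute towards 40%, ending up with droplets that can't stand being handled.

Unlike those biologists, I need to restore a partner as well as a challenge. Around an organoid, the gel is a short-lived vehicle. It degrades, the tissue expands, and the cells arrive at the surface and build networks there, even at 80%. At 60%, droplets already break readily.

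So my next move is to keep 80% and add the organoid. I'll use 20 µL of Geltrex plus 50,000 cells in 5 µL, allow three static days, then shake. I'll judge it by intact droplets, surface CD31 staining and ingrowth in sections.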